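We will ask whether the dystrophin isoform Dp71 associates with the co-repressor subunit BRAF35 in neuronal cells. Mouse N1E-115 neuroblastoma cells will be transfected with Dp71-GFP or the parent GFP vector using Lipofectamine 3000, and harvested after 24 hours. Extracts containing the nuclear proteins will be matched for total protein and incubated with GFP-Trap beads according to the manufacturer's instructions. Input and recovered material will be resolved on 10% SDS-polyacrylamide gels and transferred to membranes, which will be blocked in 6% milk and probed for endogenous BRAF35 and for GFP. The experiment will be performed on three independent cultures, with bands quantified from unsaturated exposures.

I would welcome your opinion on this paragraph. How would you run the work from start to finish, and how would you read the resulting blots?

Let's start with amounts. Roughly 0.5 to 1 mg of extract probably contains at most a few micrograms of bait, while a standard bead aliquot holds around ten, so capacity should suffice.

Could BRAF35 stick to GFP or the beads? Our parent-vector control contains both, and free GFP usually expresses better than a large fusion, making it a demanding control. Sticking would mislead us only if much less control GFP were recovered, which the GFP blot will show.

We would transfect in parallel, check fluorescence at 24 hours, and extract cold with protease inhibitors and nuclease to release chromatin proteins. After clearing, we match protein at about 150 mM salt, save 2 to 5% as input, bind for an hour at 4°C, wash and elute in SDS buffer. We expect Dp71-GFP near 100 kDa, BRAF35 near 36 kDa and GFP near 27 kDa, all resolvable at 10% if we keep the dye front on the gel.

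The plan is sound. With comparable inputs, reproducible BRAF35 enrichment over GFP alone supports association with overexpressed Dp71, though not necessarily direct binding. Equal recovery indicates background. No band, despite good bait recovery and BRAF35 in the input, means no detectable association under these conditions.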